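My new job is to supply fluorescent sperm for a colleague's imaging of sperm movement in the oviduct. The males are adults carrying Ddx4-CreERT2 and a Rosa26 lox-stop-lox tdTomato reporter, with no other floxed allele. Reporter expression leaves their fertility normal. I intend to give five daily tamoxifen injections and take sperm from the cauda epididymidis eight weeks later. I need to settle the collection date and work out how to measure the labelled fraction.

Eight weeks makes me pause, since a long wait with this driver can ruin a knockout experiment. When it deletes Hnrnpa2b1, spermatocytes lose the protein within about two days of the last dose and die by apoptosis. By day 6 hardly any late pachytene cells are left, and most of the remaining pachytene cells contain the protein. With a gene like that, I would harvest as soon as depletion was adequate.

But all that Cre removes in my mice is a stop cassette. The recombined cells lose nothing they need, so labelling gives them no reason to die. They also need the time. Development from differentiating spermatogonia to released sperm takes about five weeks, and passage through the epididymis adds another week or two. On day 2, the cauda would hold sperm made before I started dosing.

So the work goes as follows.

1. I will confirm the genotypes and give the five injections at our approved dose, recording the date of the last one.
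2. I will keep tamoxifen-treated reporter males without Cre to define background fluorescence, and a few vehicle-treated males with both alleles to check for uninduced labelling.
3. I will leave the animals for eight weeks, so that labelled cells can mature and replace the older sperm.
4. I will nick each cauda in warm, equilibrated medium and let the sperm swim out.
5. I will image every sample at the same settings, count a few hundred sperm per male, and divide the fluorescent count by the total.
6. I will check concentration, motility and brightness before handing anything over, and fix one testis per male in case weak labelling needs explaining.

An early harvest would only give me unlabelled sperm. I am keeping the collection at eight weeks.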